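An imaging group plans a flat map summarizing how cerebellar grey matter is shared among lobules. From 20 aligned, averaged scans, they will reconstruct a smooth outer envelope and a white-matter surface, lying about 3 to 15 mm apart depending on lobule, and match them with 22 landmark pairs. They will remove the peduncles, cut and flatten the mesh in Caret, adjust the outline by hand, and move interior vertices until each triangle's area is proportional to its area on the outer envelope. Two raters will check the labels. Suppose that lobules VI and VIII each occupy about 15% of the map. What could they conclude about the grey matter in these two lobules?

Cutting and flattening a curved surface does stretch some regions and shrink others. However, the final adjustment makes each triangle's area proportional to its area on the outer envelope, so, provided it converges, it removes that distortion, including any from editing the outline. The map then faithfully represents shares of the envelope.

The difficulty is that envelope area does not measure the amount of grey matter. Cerebellar cortex is tightly folded into folia, and a smooth envelope passes over those folds. The tissue beneath each square millimetre depends on the depth to the white-matter surface, which here ranges from about 3 to 15 mm. Matching the surfaces with landmarks does not put that depth into the map, because the area adjustment uses only the outer one. Checking the labels does not help either.

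As a rough illustration, if one lobule averaged 12 mm deep and the other 6 mm, equal map areas would conceal about a twofold difference in volume. To display grey matter shares, the group should scale each triangle by the grey matter volume between the matched surfaces, or count segmented grey matter voxels in each lobule and scale the map accordingly.

They can conclude that lobules VI and VIII each occupy about 15% of the mapped outer envelope. They cannot conclude that the two contain equal amounts of grey matter, or that either holds 15% of the total.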